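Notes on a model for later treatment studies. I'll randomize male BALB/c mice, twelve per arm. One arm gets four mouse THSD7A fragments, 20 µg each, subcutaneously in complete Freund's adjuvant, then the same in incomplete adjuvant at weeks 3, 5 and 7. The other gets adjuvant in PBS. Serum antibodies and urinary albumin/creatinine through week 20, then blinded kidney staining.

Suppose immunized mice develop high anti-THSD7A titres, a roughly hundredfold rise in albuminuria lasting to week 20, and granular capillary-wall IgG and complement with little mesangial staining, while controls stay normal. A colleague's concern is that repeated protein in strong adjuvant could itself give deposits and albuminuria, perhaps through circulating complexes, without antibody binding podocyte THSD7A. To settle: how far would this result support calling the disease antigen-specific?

Your controls cover the oil, mycobacteria, PBS and injections, but not the presence of an immunogenic protein, so circulating complexes deserve consideration. The emulsion is also a depot that can release antigen into antibody-rich blood. To explain your result, though, this would have to sustain heavy albuminuria for thirteen weeks after the last boost, from only 320 µg of protein in total. Serum sickness models generally need much larger, more frequent doses, and trapped complexes usually give prominent mesangial deposits. A strongly cationic fragment could lodge in the capillary wall, but nothing here suggests one, whereas podocyte THSD7A is continually available to antibody.

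The preparation could have other effects. Emulsification may partly unfold the fragments, and any tags or host-cell contaminants can raise their own antibodies. These could inflate titres measured against the immunogen, but would hardly produce this glomerular pattern. Trace endotoxin would add little beside complete Freund's adjuvant.

The result would therefore strongly support antigen-specific disease consistent with THSD7A membranous nephropathy, and your colleague's alternative is unlikely. The design is reasonable as it stands for establishing a treatment model. Binding to podocyte THSD7A would still be an inference, so if you want to claim it directly, use the kidneys you are already collecting to show subepithelial IgG colocalizing with THSD7A, or eluted IgG recognizing the native protein. An irrelevant-protein arm would formally close the remaining gap, but I would expect it to show no comparable albuminuria.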